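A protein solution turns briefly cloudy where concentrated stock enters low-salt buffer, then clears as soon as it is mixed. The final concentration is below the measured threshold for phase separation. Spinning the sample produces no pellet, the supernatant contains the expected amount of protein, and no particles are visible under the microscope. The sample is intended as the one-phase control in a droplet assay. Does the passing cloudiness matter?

No, the sample is fine to use as your one-phase control. Where the stock enters, the protein is briefly both concentrated and at reduced salt, so that small region crosses the phase boundary. Mixing brings it below the threshold and the condensates dissolve. The absence of a pellet or particles, together with full recovery in the supernatant, shows that nothing appreciable persists.

Add the stock last, mix promptly, and read the control at the same temperature and incubation time as your droplet samples.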